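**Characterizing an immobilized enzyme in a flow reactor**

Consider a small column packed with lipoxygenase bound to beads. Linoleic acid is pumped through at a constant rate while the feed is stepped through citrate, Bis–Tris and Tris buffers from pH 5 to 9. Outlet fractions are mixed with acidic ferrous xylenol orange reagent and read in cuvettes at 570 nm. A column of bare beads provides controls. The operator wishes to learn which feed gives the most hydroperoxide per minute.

Construct a separate calibration line for every feed buffer at every pH. It is tempting to calibrate the spectrophotometer once, since the reagent makes all fractions strongly acidic. However, color yield still depends on the solution in which the hydroperoxide arrived. Differences can approach twofold, and within a buffer the yield tends to rise with pH. A column with constant output can thus appear to speed up as its feed becomes more alkaline.

Reserve some of each buffer at working strength, and use it to prepare a blank and a dilution series, preferably of linoleic hydroperoxide. Treat standards and fractions alike, mixing one volume with five volumes of fresh reagent and reading after 15 minutes. Fit the straight portion of each series, then calculate:

Output = flow rate × (fraction absorbance − bare-bead absorbance) / slope for that feed.

Collecting more fractions cannot replace this step, because all fractions from one feed share its bias. The effect has been characterized only sparsely, using cumene hydroperoxide, so verify that a known amount of the real product is recovered in each buffer.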